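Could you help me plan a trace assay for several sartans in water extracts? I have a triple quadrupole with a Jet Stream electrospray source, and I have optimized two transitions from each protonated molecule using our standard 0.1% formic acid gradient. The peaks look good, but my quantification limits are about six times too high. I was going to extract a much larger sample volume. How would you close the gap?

Most sartans can give about ten times more [M+H]+ signal on a Jet Stream source when 1 mM ammonium fluoride replaces 0.1% formic acid. Acid seems natural for making protonated ions, but it may be costing you nine tenths of your response. A mere doubling would leave you short, whereas tenfold could spare you the larger extraction, so test the additive first.

Inject replicates of a 5 ng/mL standard at 2 µL with each additive, checking both polarities. Keeping the concentration low prevents saturation from hiding the gain. Flush thoroughly between eluents and widen your acquisition windows, because retention moves with pH. For each drug, divide the mean fluoride area by the mean formic acid area.

Next, find the concentration at which the weaker transition has a signal-to-noise ratio of 10, and check suppression in spiked extracts. The tenfold estimate rests on limited evidence, and some sartans may gain less. Do not extend it to acidic herbicides or perfluorinated acids in negative mode, which shift by only tens of percent.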